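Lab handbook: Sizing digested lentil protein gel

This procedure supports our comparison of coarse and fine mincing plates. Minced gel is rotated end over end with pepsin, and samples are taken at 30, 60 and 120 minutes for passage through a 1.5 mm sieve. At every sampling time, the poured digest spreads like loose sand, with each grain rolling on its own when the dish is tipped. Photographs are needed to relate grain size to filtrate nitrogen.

Dispersed photographs mislead when a sticky mince, such as whey gel set at pH 3, forms clumps that survive rotation and lodge on the sieve. Such digests must be imaged undisturbed first. Here the grains move independently throughout digestion, so the sieve meets single grains and ordinary dispersed imaging is appropriate.

1. Take separate tubes for photography and sieving at each time, so that removing a sample does not alter the nitrogen balance.
2. Dilute the photography sample and spread it gently in one layer, because overlapping grains would read as falsely large.
3. Photograph it promptly beside a scale, since pepsin may keep working.
4. Separate touching outlines in the software, as these contacts are accidental.
5. Calculate d = 2√(area/π) and report the share of area in grains above 1.5 mm, because these are the ones likely to be retained.
6. Sieve the other tube with a small, fixed rinse to keep samples comparable.
7. Compare the sizes with passage, calculated as 100 × blank-corrected filtrate nitrogen / initial gel nitrogen. Weigh aliquots promptly to limit evaporation.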